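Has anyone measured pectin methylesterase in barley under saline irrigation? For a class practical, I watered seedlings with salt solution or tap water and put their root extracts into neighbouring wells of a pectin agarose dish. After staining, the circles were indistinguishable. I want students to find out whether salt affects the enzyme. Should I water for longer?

Try salting the agarose first. In Arabidopsis, salt seems to boost the enzyme's activity without raising its quantity, so extracts behave alike once they share a dish. You will need to confirm this for barley.

Use 500 mM KCl for extraction, with no NaCl. Have students pipette identical portions of one extract into dishes made with and without 100 mM NaCl, include boiled controls, and compare circle areas. To see whether living roots respond too, dot-blot their wall pectin with 2F4, an antibody whose signal should rise as methyl esters are removed.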